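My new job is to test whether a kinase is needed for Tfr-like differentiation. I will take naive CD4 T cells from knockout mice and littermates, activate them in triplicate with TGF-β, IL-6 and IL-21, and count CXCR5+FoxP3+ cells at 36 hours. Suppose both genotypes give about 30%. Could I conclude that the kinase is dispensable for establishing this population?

I would be taking one early snapshot of cells receiving competing instructions. If one instruction gradually overrides the other, cells can display both traits on their way to keeping only one. Counting them says little about reaching a lasting mixed state.

With IL-6 and IL-21 present, that is what happens: double-positives appear around day 1.5, but almost no FoxP3 remains by day 3.5. Equal counts could therefore make me dismiss a kinase that matters later. Simply waiting would leave both genotypes near zero. The fact that Tregs from immunised mice withstand these cytokines is no help with naive cells.

I need conditions in which wild-type cells succeed. TGF-β induces both markers, and endogenous IL-2 maintains FoxP3 without shutting off CXCR5. I will drop IL-6 and IL-21, and neither add nor block IL-2. Both genotypes will be seeded at 4×10⁴ cells per 200 µL, with TGF-β (starting at 5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each) from activation. I will compare them by intracellular staining on day 3.5, when littermate cultures should be roughly 40% or more double-positive.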